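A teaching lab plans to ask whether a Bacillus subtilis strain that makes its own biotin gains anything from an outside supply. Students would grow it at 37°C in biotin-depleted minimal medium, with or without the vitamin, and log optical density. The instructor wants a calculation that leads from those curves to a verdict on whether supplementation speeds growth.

A quick verdict of "no benefit" would treat matching curves at one temperature as a fact about every temperature.

During exponential growth, blank-corrected density follows OD(t) = OD(0) × exp(kt). The slope of ln OD against time is therefore k, and doubling time is ln 2/k. The fraction of doubling time saved is S = 1 − k(without)/k(with). Both rates depend on temperature, and nothing forces their ratio to stay constant.

For Staphylococcus aureus JE2 given 4 nM biotin in biotin-depleted Tris minimal succinate, S is indistinguishable from zero at 37°C and about one third at 30°C. Laboratories do not all get the same result, and whether Bacillus behaves this way is unsettled. A temperature below the optimum is thus the place to start, with a check in the class's own strain and medium.

Wash one culture, dilute it, and distribute it into 0 and 4 nM biotin, in triplicate at both 30°C and 37°C. Read every 15 minutes, allowing up to 40 hours. Calculate S separately for each temperature, and base the verdict on both values.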